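When two processes need the same limited material, the one being measured can look weak merely because the other is using it.

Certain fungicides bind a respiratory enzyme at the site normally used by the electron carrier quinone. An assay that adds extra quinone leaves fewer sites open, so the fungicide appears less potent although its chemistry is unchanged.

Similarly, a rapid test strip may use one antibody both to label its target and to catch it. Too much labelled antibody dims the line, probably because the target arrives with its sites already filled.

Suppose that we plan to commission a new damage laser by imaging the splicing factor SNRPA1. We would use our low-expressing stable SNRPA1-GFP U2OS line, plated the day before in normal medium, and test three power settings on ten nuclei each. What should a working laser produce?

SNRPA1 stands where the enzyme and the strip's target stood. Splicing is the rival occupant, and the track is the partner left waiting. Expect little or no stripe even from a sound laser, which could be wrongly rejected or turned up too far. Recruitment is probably limited by the small free pool, and appears when splicing demand falls or expression rises.

1. Pretreat separate dishes for about an hour with vehicle, 50 μM DRB (a transcription inhibitor) or 100 nM spliceostatin A (a splicing inhibitor).
2. Include cells transiently expressing two to four times the stable level, and a GFP-only control.
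3. Image before and immediately after damage. Subtract background, then divide the track's fold change by the nucleus's.
4. Judge the laser on the inhibited and higher-expressing cells, looking for ratios above one by more than the noise in undamaged regions.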